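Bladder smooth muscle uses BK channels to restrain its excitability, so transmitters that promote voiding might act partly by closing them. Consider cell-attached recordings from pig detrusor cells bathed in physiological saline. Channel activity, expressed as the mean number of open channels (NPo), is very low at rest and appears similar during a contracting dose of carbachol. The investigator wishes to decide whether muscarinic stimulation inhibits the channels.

The contraction suggests that calcium rose, yet these calcium-activated channels stayed quiet. Inhibition may be offsetting activation. To expose it, first hold calcium high with 1 µM ionomycin in a bath containing 1.8 mM calcium. Once activity stabilizes, add carbachol alongside ionomycin and calculate inhibition as 1 − NPo(combined)/NPo(ionomycin). High calcium provides measurable activity, forestalls another rise, and sustains signaling that calcium removal might interrupt. Because the approach has little validation across tissues, confirm steady calcium by imaging and assess rundown with vehicle.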